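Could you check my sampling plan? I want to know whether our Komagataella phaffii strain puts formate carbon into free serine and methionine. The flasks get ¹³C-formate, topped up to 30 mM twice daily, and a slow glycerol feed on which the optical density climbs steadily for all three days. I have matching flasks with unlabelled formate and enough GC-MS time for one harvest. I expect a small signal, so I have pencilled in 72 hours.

Keep your 72-hour harvest. A long incubation becomes a problem when non-growing yeast have formate as their only energy source. Those cells probably starve, so assimilation stalls and unlabelled biomass carbon dilutes the free amino acids. They are better harvested at about 24 hours. Your cells receive glycerol and grow throughout, so that reason to stop early is absent.

Continue both feeds until sampling. Quench in 60% methanol at about −27 °C, filter quickly, and extract in hot 75% ethanol. Treat the unlabelled flasks identically.

Correct the peak areas for natural isotopes other than the metabolite's own carbons, then divide each isotopologue's area by the total for its fragment. Keep fragments whose controls agree with theory within 5%. Labelling is the control M+0 fraction minus the labelled culture's M+0 fraction, and it should exceed both the measured control error and replicate scatter.

Include serine and methionine fragments that lack the carboxyl carbon. Label there supports direct formate incorporation, whereas label confined to the carboxyl group could be refixed ¹³CO₂.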